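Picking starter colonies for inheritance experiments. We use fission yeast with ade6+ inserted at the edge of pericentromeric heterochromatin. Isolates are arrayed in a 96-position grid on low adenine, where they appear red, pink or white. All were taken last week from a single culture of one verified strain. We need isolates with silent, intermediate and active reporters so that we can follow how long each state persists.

Pinkness can mislead when comparing different deletions, which may alter pigment independently of silencing. Such libraries are better shortlisted by growth without adenine. These isolates share one genotype, so choose by colour as usual.

1. Compare colonies of similar size and age on the same medium, because pigment builds up over time.
2. Pick several red, pink and white isolates, since shade here reflects reporter expression.
3. Propagate them with ample adenine to avoid selecting for expression.
4. Replate on low adenine and count each colour to measure switching.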